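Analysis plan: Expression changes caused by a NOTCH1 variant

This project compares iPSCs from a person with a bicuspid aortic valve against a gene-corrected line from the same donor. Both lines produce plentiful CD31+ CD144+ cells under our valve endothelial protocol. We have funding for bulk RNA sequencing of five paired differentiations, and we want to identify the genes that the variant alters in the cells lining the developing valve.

Genotypes will be compared within LEPR+ CLDN5− endothelium. The whole CD31+ CD144+ population also contains vascular cells, so its expression approximates (1 − f)E + fV, with f the vascular proportion and E and V the endocardial and vascular levels. If the lines differ in f, composition will masquerade as gene regulation.

1. Pilot the procedure in both lines. It has been demonstrated with only one line and protocol, and purity has not been confirmed across the transcriptome.
2. Obtain antibodies against extracellular epitopes and test them without fixation. Include vascular cells as a positive control, because many CLDN5 antibodies recognize the cytoplasmic tail and would let vascular cells pass as negative.
3. Label each harvest for viability, CD144, LEPR and CLDN5. Drop CD31 once all CD144+ cells are shown to carry it. Do not replace LEPR with NPR3, which is present in chamber endocardium but missing from valve endothelium.
4. Select live singlets, then CD144+ events. Display LEPR against CLDN5, with thresholds from fluorescence-minus-one controls.
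5. Collect LEPR+ CLDN5− cells as the endocardial sample and CLDN5+ cells as its vascular partner. Record f for every harvest. If LEPR staining is indistinct, take CD144+ CLDN5− cells from both lines and confirm LEPR enrichment afterwards.
6. Run qPCR before making libraries. Require CDH5 in both fractions, with more LEPR and far less CLDN5 in the endocardial one. As independent checks, ADGRG6, ART4 and TMEM108 should favor that fraction, while PDGFB, A2M and PREX2 should favor its partner. Low NPR3 is not grounds for rejection.
7. If separation fails, seek other surface markers in human fetal single-cell data, examining valve, chamber and vascular clusters individually.
8. Sequence passing samples and test genotype within each fraction, accounting for pairing. Report differences in f separately.
9. Describe the cells as endocardial-enriched pending comparison with primary valve cells, since they are fetal-like and may include chamber endocardium.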